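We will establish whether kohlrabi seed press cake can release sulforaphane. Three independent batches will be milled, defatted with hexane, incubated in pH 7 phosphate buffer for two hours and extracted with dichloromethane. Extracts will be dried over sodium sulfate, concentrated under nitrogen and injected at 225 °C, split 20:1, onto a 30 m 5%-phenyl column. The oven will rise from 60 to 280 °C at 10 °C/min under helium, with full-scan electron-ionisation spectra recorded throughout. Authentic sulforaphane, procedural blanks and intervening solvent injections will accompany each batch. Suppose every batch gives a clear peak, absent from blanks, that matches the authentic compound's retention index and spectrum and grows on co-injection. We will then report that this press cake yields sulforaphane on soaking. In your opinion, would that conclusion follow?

Sulforaphane has to begin here as glucoraphanin, which is too polar to leave with the hexane and should stay in the cake. On soaking, myrosinase can convert it to sulforaphane, although pressing may have damaged the enzyme and specifier proteins may divert some product to the nitrile. Some sulforaphane could also bind to seed proteins or escape extraction into dichloromethane. All of these would lower recovery, but I cannot see any of them creating a false peak.

The hot inlet deserves more thought. At 225 °C, sulforaphane can eliminate methanesulfenic acid to give 3-butenyl isothiocyanate, which brassica seeds can also produce from gluconapin. An identification resting on that breakdown product would be ambiguous. However, it elutes far earlier and has a molecular mass of 113, whereas sulforaphane has a mass of 177 and gives a characteristic fragment at m/z 160. With full-scan spectra, the two are readily distinguished. The stated match to authentic sulforaphane therefore indicates that some survived intact. Partial breakdown would compromise a yield measurement, but no amount is being claimed.

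Could something else have turned into sulforaphane? Erucin, its sulfide analogue, can oxidise to it, but neutral buffer, concentration under nitrogen and helium carrier gas offer little opportunity to generate a clear peak that way in every batch. Intact glucoraphanin is unlikely to decompose in the inlet because, being ionic, it stays in the aqueous layer. Carryover from the standard is addressed by the solvent injections, and reagent contamination by the procedural blanks. An unrelated compound would have to share both retention index and spectrum and remain unresolved on co-injection, which I find implausible.

I would go ahead as planned and, given those results, report that this press cake yields sulforaphane on soaking under the conditions tested. The credible risks concern underestimating how much is released, while the risk of a false identification is small. I am confident that the qualitative conclusion would follow.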